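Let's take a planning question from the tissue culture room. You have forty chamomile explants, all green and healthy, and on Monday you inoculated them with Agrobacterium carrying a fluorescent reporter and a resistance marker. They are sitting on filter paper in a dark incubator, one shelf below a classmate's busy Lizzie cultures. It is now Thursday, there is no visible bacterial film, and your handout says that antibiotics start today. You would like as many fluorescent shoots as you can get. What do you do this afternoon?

The word an experienced hand picks out of that story is chamomile. How long you leave plant and bacterium together depends on the tissue, and about three days suits this plant.

Your classmate could face a different decision. Busy Lizzie is Impatiens walleriana, and its multiple bud clusters show little or no reporter expression after the customary two or three days. To transform those, you would wait six or seven days, and you would keep them on barely damp paper without agar so that the bacteria did not swamp them meanwhile. We don't know why they take so long, and their slowness is no reason to change the timing for another species.

So follow your handout. This afternoon, lift the explants onto regeneration medium with your selective agent and the antibiotic that clears Agrobacterium. The absence of a bacterial film is good news, but holding on until Sunday would risk overgrowth and browning with no expected gain. Then, on the scheduled scoring day, count the fluorescent explants and divide by the forty you inoculated.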